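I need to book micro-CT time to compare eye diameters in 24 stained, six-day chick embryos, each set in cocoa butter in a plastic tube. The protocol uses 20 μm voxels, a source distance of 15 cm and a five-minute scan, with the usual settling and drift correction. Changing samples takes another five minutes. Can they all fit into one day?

The count holds only if a plain mount will do, and soft tissue facing an energy source gives me pause. Sustained warming can deform a specimen beyond what realignment repairs. That is probably why single-cell layers suffer in submicron scans, where the tube should be wrapped in reflective Mylar.

But that problem involves long exposure at close range, and structures fine enough for tiny movements to matter. Mine get five minutes at 15 cm, and I am measuring organs millimetres wide. Even several micrometres of movement would fall within one voxel.

I'll use bare tubes, let them settle together in the scanner room, and segment by intensity, since cocoa butter looks uniform even at far finer resolution. At ten minutes each, 24 embryos take four hours, so I'll book five to cover setup.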